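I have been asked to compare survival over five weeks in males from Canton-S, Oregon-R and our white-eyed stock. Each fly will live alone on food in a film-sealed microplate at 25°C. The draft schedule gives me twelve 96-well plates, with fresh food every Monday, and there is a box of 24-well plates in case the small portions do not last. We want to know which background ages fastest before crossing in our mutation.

One fly will hardly dent its food, but moist food under film can make a well too wet. Droplets form and merge, and they appear to kill flies accidentally. Since strains differ in tolerance, Monday-only changes could have me ranking resistance to wet housing as ageing. The 24-well plates can stay boxed, because larger wells do not help and may harm older flies.

What I most need is fresh plates every Monday, Wednesday and Friday for all three stocks, even if that means running six plates. I will dispense about 170 µL per well, let it cool and surface-dry, then seal. A cross cut above each well will let me aspirate flies into matching positions without anesthesia. I will also keep the temperature even with a fan.

At each transfer I will note droplets and wet or stuck bodies. Condensation is not a proven cause, and frequent changes may not restore full lifespan, so I will keep ordinary vials alongside. Weekly changes must wait until all three stocks pass a full five-week pilot.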